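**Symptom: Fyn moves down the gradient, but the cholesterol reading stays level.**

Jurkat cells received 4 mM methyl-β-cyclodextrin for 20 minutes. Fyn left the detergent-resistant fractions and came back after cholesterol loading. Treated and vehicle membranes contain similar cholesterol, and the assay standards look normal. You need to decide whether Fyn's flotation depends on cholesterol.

**Action:** Keep the dose and measure phosphatidylcholine and sphingolipids alongside cholesterol in vehicle, treated and reloaded membranes. Calculate each loss as 1 − treated/vehicle, using amounts per milligram of protein.

**Reason:** Cyclodextrin can extract these lipids while bulk cholesterol looks steady, and loading may rescue by compensating for them.

**Reporting:** Credit cholesterol loss only if it alone falls and add-back normalizes both cholesterol and flotation. Otherwise, write "cyclodextrin-sensitive and reversed by cholesterol loading." Findings vary between labs, so confirm the pattern in your Jurkat cultures.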